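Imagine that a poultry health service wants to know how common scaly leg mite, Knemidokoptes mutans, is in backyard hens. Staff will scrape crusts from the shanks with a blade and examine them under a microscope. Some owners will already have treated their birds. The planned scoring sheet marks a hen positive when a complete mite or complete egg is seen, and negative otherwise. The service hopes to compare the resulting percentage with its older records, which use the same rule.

**Question 1. Which slides could this sheet misclassify?**

It gives a negative to any slide holding only pieces of the parasite, and more thorough scanning cannot alter that rule. In human scabies, around a third of blade scrapings with any mite material contain fragments without an intact mite or egg. That is a reason to look for the same problem in hens, though its size could be quite different with this host and mite.

**Question 2. How should the slides be scored and reported?**

Agree on definitions before reading, and accept fragments as positive. Keep five categories, adapting the details to this mite's anatomy. A mite has its mouthparts and most of its body in one field. An egg has an unbroken shell. Mite fragments include mouthparts, legs, body pieces and identifiable bristles. Shell fragments include joined halves, single halves, slivers and irregular scraps. Fecal pellets count only when piled.

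Send slivers and scraps to a second reader, because debris can look much the same. Rejecting a doubtful scrap does not justify rejecting an obvious leg. Calculate the percentage positive with and without fragments, and show treated hens separately, since remains alone do not establish that anything is alive. Compare the older records with the percentage obtained under their own rule. They give a lower bound on slides with mite material and should receive no correction factor.

**Question 3. How can the service tell whether the change is worthwhile?**

Staff who already count recognisable pieces as mites might gain little, so it should measure its own loss. It collects consecutive slides until about 30 to 50 are positive by routine reading. A second reader, unaware of those results, uses the definitions to list every feature on every slide, including all negatives. The service then counts routine negatives holding fragments that two readers agree on. If there are none, it keeps its current reading. If there are some, it adds the categories and publishes both percentages.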